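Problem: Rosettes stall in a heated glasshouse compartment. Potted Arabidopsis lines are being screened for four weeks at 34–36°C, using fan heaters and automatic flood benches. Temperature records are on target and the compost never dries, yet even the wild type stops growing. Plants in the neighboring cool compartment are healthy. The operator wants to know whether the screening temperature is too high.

Growth records at high temperature reflect the dryness of the air as well as the heat. Heating lowers relative humidity, and leaves may then lose water faster than roots replace it, regardless of irrigation. Before lowering the thermostat, repeat with new seedlings at 80% humidity or above, day and night. Use humidifiers or vented covers, and verify both humidity and temperature at plant level. Wild type can then grow vegetatively up to about 36°C. This minimum is provisional, so compare humidified and unhumidified plants at equal temperature before scoring any line as intolerant.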